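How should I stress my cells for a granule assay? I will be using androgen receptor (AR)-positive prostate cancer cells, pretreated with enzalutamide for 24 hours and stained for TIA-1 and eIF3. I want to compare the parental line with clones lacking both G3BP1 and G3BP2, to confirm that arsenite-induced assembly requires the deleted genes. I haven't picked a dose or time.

Use the conventional treatment. Your setup resembles one where a robust response conceals a partial defect, much as mice can behave normally with a receptor missing from many neurons, possibly because the rest suffice. AR knockdown is such a case. Its delay shows at 30–60 minutes under enzalutamide plus about 20 µM arsenite, and is lost above 100 µM, probably overridden by the stress.

That concealment requires machinery that can still finish the job. G3BP1 and G3BP2 are the essential nucleators of arsenite-induced granules, and you are removing both, so stronger stress cannot compensate. Give parental cells and clones 500 µM sodium arsenite for 60 minutes, include unstressed wells, and score granule-positive cells. Expect abundant granules in the parent and essentially none in the clones.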